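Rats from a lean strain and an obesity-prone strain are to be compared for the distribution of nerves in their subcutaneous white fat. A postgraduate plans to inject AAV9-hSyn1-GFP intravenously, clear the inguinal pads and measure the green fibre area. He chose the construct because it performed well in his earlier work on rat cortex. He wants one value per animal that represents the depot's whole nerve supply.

**1. Why might green area misrepresent the nerve supply?**

Success in cortex does not establish coverage in fat. In the mouse inguinal depot, systemic AAV9-hSyn1 can bypass fibres positive for tyrosine hydroxylase (TH) or CGRP, even though synapsin occurs in most nerves there. Boosting with anti-GFP does not reveal them. If rats behave similarly, he would measure only a biased minority.

**2. What is a better starting design?**

He should try AAV9-EF1α-GFP and rely on counterstaining to identify axons. In mice, EF1α captures both populations while producing less signal outside neurons than CAG. The mouse protocol uses 1e12 vector genomes and a four-week interval, but a rat dose must be established separately.

**3. How can he tell whether the advice transfers?**

Even the mouse findings vary among laboratories, so he needs a small trial of both promoters in each strain, with saline controls. He should stain for GFP, TH and CGRP, then calculate the GFP-positive share of each class in bundles, near vessels and between fat cells. Coverage of both classes should decide his choice, with low background considered second.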